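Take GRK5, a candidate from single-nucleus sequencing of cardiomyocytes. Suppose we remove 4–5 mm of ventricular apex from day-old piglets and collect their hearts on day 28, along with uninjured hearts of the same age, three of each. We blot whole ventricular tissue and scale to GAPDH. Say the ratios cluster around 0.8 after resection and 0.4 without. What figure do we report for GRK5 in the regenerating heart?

The arithmetic is 0.8 divided by 0.4, and the age-matched controls account for normal postnatal maturation. What needs sizing is whether tissue composition or the denominator could produce that doubling.

Whole ventricle contains fibroblasts, vascular cells and immune cells, which can also express GRK5. They are numerous, but cardiomyocytes occupy roughly three quarters of the tissue volume and supply most of its protein. If other cells contributed a fifth of baseline GRK5, their contribution would have to rise sixfold to double the total. Even if they contributed half, it would have to triple. Such changes are conceivable in a fresh wound or dense scar, but this is a small resection made during the neonatal regenerative window and sampled four weeks later, when acute inflammation has subsided and little scar is expected. A shift in cell composition is therefore an unlikely explanation for the whole effect, although the blot cannot itself assign the protein to a cell type.

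GAPDH could also mislead if injury altered glycolytic metabolism. It would have to halve per unit protein to create the entire difference, which is a large change for such an abundant enzyme in recovered myocardium. A saturated GAPDH band would conceal loading differences, but with equal protein loaded these should be roughly 10 to 20%, well short of twofold. A total-protein stain and an exposure within the linear range cover both points.

The figure to report is an approximately twofold increase in GAPDH-normalised GRK5 protein in ventricular tissue at day 28 after neonatal apical resection, relative to age-matched uninjured hearts (about 0.8 versus 0.4, three hearts each). This supports the sequencing candidate at the tissue level. A specifically cardiomyocyte claim would need co-staining or isolated cells.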